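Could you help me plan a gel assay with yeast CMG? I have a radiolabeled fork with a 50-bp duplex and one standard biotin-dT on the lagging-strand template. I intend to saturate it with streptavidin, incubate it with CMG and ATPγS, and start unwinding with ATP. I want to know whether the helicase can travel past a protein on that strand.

Change the order: load CMG on bare DNA with ATPγS, bind the roadblock, and only then add ATP with excess free biotin. A protein already sitting on such a short fork can halve unwinding, apparently by hindering loading, and you would mistake that for a failure to pass.

Also switch to traptavidin or a PEG4 linker. Streptavidin leaves standard biotin-dT in duplex DNA unaided, although it stays on single strands. Check retention by challenging your duplex fork with free biotin, without CMG, at the assay's temperature and duration.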